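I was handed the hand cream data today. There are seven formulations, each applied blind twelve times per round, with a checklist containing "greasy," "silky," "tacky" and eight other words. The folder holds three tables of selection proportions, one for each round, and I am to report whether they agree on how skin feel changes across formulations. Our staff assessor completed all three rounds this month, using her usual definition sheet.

Checklist vocabularies tend to differ between people while staying fairly stable within a person. Had these tables come from three people, one's "greasy" might be another's "silky," and I would correlate the distances between creams calculated within each table. But all three come from one assessor using fixed definitions, so the columns already correspond. If she switches words between rounds, that is inconsistency I want to count.

I will therefore subtract each word's mean within each round, correlate matching cells for the three pairs of rounds, and report the average as her repeatability.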